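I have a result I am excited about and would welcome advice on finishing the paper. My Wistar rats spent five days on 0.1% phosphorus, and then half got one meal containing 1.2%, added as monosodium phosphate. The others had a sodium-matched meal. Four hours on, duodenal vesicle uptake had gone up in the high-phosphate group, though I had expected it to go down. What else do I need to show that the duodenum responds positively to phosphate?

You need a phosphate meal that is no more acidic than the control. Monosodium phosphate lowers food pH, and matching sodium leaves that untouched. Try 41.3 g K2HPO4 with 17.7 g NaH2PO4 per kilogram, then tune this meal and the control to pH 7.2 in identical slurries. Even out sodium and potassium, and feed all three meals in one experiment. Claim a phosphate response only if the blend raises uptake too, because such rises can be absent with pH-matched food. Findings conflict across labs and the cause is unsettled, so let your rats decide.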